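Light scattering is used to screen for additives that protect proteins against freezing. A little soap-like additive can keep the signal steady after thawing, although nearly all the protein has already clumped. It merely stops the clumps growing. Protection must be judged by what stays soluble after centrifugation.

In general, an easily passed test exaggerates success at a harder one.

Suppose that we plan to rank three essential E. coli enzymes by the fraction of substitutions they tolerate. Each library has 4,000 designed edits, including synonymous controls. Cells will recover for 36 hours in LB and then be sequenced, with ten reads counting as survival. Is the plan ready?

It too relies on an undemanding test, which failures can pass. Detection corresponds to the steady signal, and continued growth to solubility. Defective variants can survive recovery, probably because of surplus enzyme capacity, and they fade at gene-specific rates. Tolerance will be inflated unevenly, possibly reversing the ranking.

Unlike clumped protein, these failures cannot be spun out at once. They must be outgrown. Expand each library overnight, then passage three cultures for about 15 generations, keeping OD600 no higher than 0.5. Sample at 0, 5, 10 and 15 generations and plot the fraction of edits below ten reads. Rank the enzymes at a common point where all three curves have flattened, extending the passages if necessary.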